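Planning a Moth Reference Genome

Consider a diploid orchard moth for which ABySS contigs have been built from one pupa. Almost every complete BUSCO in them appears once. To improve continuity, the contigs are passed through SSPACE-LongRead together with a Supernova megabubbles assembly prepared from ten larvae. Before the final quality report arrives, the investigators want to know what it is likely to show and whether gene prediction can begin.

Many or most complete BUSCOs will probably be falsely duplicated. The guide contains both haplotypes of phased regions, and scaffolding can transfer that redundancy even to clean contigs. Postpone gene prediction. Obtain linked reads from one moth, export with pseudohap2, and select one output file. Screen it for residual alleles by checking BUSCO duplication, half-depth regions, and length beyond that individual's k-mer estimate. Run Purge Haplotigs if indicated, screen again, and only then rescaffold. Because pipelines differ, compare duplication in the inputs and the product.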